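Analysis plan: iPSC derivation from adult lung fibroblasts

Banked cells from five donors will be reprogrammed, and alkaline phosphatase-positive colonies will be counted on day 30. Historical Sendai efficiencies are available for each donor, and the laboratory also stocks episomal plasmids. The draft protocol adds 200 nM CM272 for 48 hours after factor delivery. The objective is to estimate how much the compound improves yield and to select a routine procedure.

The primary comparison will be CM272 against vehicle under episomal delivery. Efficiency will be calculated as colonies divided by cells seeded and compared within each donor. Vectors will never be pooled, because the compound can help one and eliminate colonies with another.

Sendai production will receive no CM272 and will be sized from untreated efficiencies. The compound stimulates interferon-responsive genes, which may deprive cells of this replicating RNA vector and hence of all reprogramming factors. We will therefore regard total failure as a realistic outcome that added replicates would not remedy.

Because the supporting evidence is scant and causation is unsettled, an exploratory Sendai pilot will use three wells per arm. We will quantify OAS1, MX1 and MX2 after dosing, and vector RNA and viability through day 7. Loss of vector from otherwise healthy treated cultures will be read as suggesting antiviral restriction. Wells without colonies will be reported as zeros and retained in the analysis.

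The routine procedure will be chosen between drug-free Sendai and the better episomal condition, using absolute efficiency.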